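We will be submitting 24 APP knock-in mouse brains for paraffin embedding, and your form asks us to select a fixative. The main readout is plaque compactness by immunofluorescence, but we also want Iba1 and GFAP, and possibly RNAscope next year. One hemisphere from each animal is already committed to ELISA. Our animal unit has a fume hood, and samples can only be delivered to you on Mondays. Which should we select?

Select Bouin's fluid, or Davidson's if your line is NL-G-F. Paraformaldehyde, and probably formalin, can make knock-in plaques look artificially diffuse after formic acid retrieval, which would distort your main readout. Both acidic fixatives damage RNA, so RNAscope needs separate tissue in 10% neutral buffered formalin.

1. Perfuse with cold PBS only, since fixative would compromise the ELISA hemisphere. Halve the brain and snap-freeze that side.
2. In the hood, put the other half straight into about 20 ml of fixative for 24 hours at room temperature. For RNAscope, first cut off a coronal slab and give it 16 to 32 hours in formalin. Buy Bouin's ready-made and wipe up spills, as dry picric acid is explosive.
3. Rinse and transfer to 70% ethanol at 4°C, changing it to clear any yellow. Collecting on Thursday and transferring on Friday works well for Monday delivery. Don't leave brains in fixative over the weekend, as overfixation masks epitopes and weakens RNAscope signal.
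4. Deliver in ethanol, with pencil-labelled cassettes and the fixatives and fixation times on the form.

Keep fixation and ethanol times the same for all 24, because shrinkage can affect compactness. If you need several collection days, use successive Thursdays and balance the groups across them.

Plan on citrate heat retrieval for Iba1 and GFAP, and formic acid for Aβ. Pilot all three on a spare brain, one half in each fixative, since the size of the plaque effect is uncertain and the glial stains may change. Formic acid disrupts amyloid dye binding, so use a neighbouring section for thioflavin S. Keep the RNAscope tissue as uncut blocks, dry at 4°C, and have fresh sections cut next year.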